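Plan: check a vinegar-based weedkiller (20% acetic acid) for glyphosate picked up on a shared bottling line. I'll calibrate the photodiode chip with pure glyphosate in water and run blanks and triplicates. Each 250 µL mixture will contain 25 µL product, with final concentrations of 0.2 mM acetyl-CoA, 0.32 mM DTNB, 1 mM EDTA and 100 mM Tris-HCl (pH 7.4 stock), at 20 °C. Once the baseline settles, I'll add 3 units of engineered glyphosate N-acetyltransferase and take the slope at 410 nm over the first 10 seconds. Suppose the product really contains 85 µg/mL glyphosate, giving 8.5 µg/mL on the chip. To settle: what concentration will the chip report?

The calibration only transfers if the enzyme and colour reaction behave the same in diluted product as in the standards. Surfactants or other additives could shift the slope somewhat, but the acid is the much larger load.

Acetic acid at 20% is roughly 3.3 M, so a tenfold dilution leaves about 330 mM on the chip. At pH 7.4, only about 15 mM of the 100 mM Tris is free base able to accept protons. Once that is consumed, there will be about 15 mM acetate and 315 mM acetic acid. With a pKa of 4.76, that gives a pH of roughly 3.4.

At that pH the transferase will be essentially inactive. Detection fails too, because DTNB needs the thiolate form of CoA, and any TNB formed would be mostly protonated and absorb little at 410 nm. The standards in water will work normally, the blanks will be flat and the triplicates will agree, so none of them will reveal the failure.

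I need to neutralise the product with NaOH first, record the dilution and confirm that the complete mixture is at pH 7.4. Calibrating by standard addition will then allow for the remaining sodium acetate and any additives.

As planned, the chip will report approximately zero, or below detection, even though the product contains 85 µg/mL glyphosate.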